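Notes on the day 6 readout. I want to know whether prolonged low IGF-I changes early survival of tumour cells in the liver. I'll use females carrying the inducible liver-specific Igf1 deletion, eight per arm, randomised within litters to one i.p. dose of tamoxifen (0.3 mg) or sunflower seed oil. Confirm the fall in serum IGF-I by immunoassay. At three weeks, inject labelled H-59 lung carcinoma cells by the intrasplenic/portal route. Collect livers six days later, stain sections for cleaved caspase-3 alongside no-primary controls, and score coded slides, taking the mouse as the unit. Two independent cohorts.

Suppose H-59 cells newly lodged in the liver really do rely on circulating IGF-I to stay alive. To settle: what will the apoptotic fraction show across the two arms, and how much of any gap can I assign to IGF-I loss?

Tamoxifen delivers the deletion but is also a drug given to only one arm, so the first question is whether it could act directly on the H-59 cells. That would require active concentrations to persist until the cells arrive. In mice, tamoxifen and its active metabolites clear with half-lives of roughly hours to a day. Even allowing an effective half-life of two days for slow release from oil, three weeks gives about ten halvings, leaving around a thousandth of a single small dose. A meaningful effect on tumour cell apoptosis is therefore unlikely. A lasting effect on the host liver is harder to exclude absolutely, but 0.3 mg followed by this washout makes it a weak rival to a sustained hormone deficit. Tamoxifen-treated Cre-negative mice would provide a formal check, although the comparison is interpretable without them.

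Timing also matters, because apoptotic cells are cleared quickly and cleaved caspase-3 records only those dying around collection. The gap could vanish if dependence on IGF-I ended well before day 6. However, the deposits should still be small and the deficiency will still be present, so continued excess death is more likely. The snapshot may understate cumulative loss without reversing the direction.

Finally, prolonged low IGF-I raises growth hormone and can alter insulin levels and the liver stroma. These changes could contribute appreciably, but they are consequences of IGF-I loss and belong to the effect being asked about. They limit only a claim that all of it acts directly through the tumour cells' receptors.

Given the supposed dependence and a confirmed fall in serum IGF-I, the fraction of labelled tumour cells positive for cleaved caspase-3 should be higher in the tamoxifen arm than in the oil arm in both cohorts. The size cannot be predicted from these details, but essentially all of a reproducible gap can reasonably be assigned to loss of liver-derived IGF-I, including its downstream effects.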